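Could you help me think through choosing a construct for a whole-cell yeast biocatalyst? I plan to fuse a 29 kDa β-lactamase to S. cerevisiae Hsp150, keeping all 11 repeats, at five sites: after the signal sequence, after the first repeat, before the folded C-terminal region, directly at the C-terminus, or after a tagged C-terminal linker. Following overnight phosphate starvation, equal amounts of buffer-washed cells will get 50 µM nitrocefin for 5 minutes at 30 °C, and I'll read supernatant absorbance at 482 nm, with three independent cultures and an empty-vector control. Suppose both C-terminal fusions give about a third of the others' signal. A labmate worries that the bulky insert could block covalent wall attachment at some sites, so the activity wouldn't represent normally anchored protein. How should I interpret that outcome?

Let's start with what anchors Hsp150. Glutamines in its repeats form ester links to β-1,3-glucan, and every construct keeps all 11. For your labmate's worry to overturn the ranking, an insert would have to disable most of that redundant attachment, or loose enzyme would have to dominate the washed cells' activity. Unanchored Hsp150 largely escapes into the medium, so we should wash most of it away. The signal-sequence insertion does sit ahead of the Kex2 cleavage site and may be held noncovalently, but that wouldn't explain the other two strong constructs.

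Next, we are borrowing an assay for soluble enzyme, which assumes accessible, sufficient substrate. Nitrocefin is small enough to cross the wall, and removing cells removes their scattering. Complete hydrolysis gives roughly 0.8 to 1 absorbance unit per centimetre, so readings near that would compress the differences without reversing them.

We can therefore take the result at face value: C-terminal fusions deliver about a third as much cell-associated activity, and the linker doesn't rescue it. Whether expression, folding or retention is responsible remains open, but we needn't know that to choose. We should take the better of the two internal fusions forward, checking activity after repeated washes if reuse matters.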